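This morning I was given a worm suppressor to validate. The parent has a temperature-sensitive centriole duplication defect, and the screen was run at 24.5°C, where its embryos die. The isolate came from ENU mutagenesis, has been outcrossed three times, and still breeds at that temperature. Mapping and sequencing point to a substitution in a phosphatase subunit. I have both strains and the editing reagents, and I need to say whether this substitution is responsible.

My first thought is to edit the parent and count larvae at 24.5°C, but I could not interpret a negative. The screen selected the entire animal, and picking survivors after each outcross would have retained any helper variants it needed. Without them, my substitution might improve duplication and still leave the embryos short of survival. I need to look where the parent is only just failing.

First I will make three kinds of strain: the substitution in the parent, its reversal in the isolate, and the substitution in wild type to reveal any harm it does alone.

Meanwhile comes the most important measurement. I will test the parent at 24.5, 24, 23.5°C and lower if needed, until larvae start appearing. Half a degree could decide whether I see rescue. There is too little evidence to say how often that happens or how far to go, so the parent will set my range.

I will write that range down before scoring any edits, then assay every strain at every step and report them all. Each run gets the parent and isolate, a probe among the plates, and the same stage and length of shift. Viability is each mother's hatched embryos divided by her total laid, compared within a temperature.

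If the substitution is harmful alone, my baseline is the product of the single-mutant viabilities. Values of 0.20 and 0.80, say, would predict 0.16 without interaction.

If reversal removes rescue, the substitution is necessary in the isolate. If the edited parent benefits only on cooler plates, it is a partial suppressor, and better hatching in the isolate points to background help. I will reject it only if reversal has no effect and the edit fails even at the parent's threshold. Any rescue needs repeating in independent lines, ideally with spindle pole counts to check duplication itself.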